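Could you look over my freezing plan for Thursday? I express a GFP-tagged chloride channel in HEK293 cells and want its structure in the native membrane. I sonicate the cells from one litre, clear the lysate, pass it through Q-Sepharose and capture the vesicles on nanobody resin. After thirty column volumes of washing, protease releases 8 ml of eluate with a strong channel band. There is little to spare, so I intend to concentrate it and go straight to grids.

Run the eluate over a size-exclusion column first, and freeze the void peak. Even thoroughly washed vesicles can image too poorly to analyse, probably because protease, stray proteins and small fragments raise the background. These enter the beads while the vesicles pass around them, which can greatly improve contrast and distribution. Your concentrator would retain everything above its cutoff.

Work at 4 °C on Thursday.

1. Equilibrate a Superose 6 Increase 10/300 in your elution buffer.
2. Reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter and spin at 10,000g for 2 minutes. Save a little.
3. Inject the remaining supernatant and pool the void, usually at 8.5–9 ml.
4. Concentrate to about 30 µl and keep it on ice.
5. Immediately apply 2.5 µl to glow-discharged R1.2/1.3 grids at 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane.

The evidence is limited and losses are uncertain, so also freeze the saved portion at matched vesicle concentration and compare areas of similar ice thickness.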